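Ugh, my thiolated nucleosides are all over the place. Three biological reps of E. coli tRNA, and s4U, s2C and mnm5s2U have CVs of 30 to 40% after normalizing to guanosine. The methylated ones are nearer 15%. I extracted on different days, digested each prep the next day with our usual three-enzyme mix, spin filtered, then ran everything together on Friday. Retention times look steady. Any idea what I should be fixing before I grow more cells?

I would fix the time between digestion and injection first. Your digests waited different lengths of time for Friday, and thiolated nucleosides oxidize much more readily than most methylated ones. Store the RNA intact at -80 °C, then digest everything together for 2 to 3 hours with about 0.1 mM each of deferoxamine and BHT. Keep the tubes dark, since s4U is light sensitive, and inject that day from a cold autosampler.

Next I would suspect the extractions, because old phenol, trace metals and light can damage these residues before digestion. Use fresh reagents and extract frozen pellets side by side. The spin filter is the third candidate, as adsorption can vary between units. Prerinse them, use equal volumes, and compare a standard mix before and after filtering.

You can sort this out without new cells if you have RNA left. First, check whether the oldest digest gave the lowest values for all three compounds. Then digest each prep in triplicate on one day and run them in random order, with repeated injections of a pooled digest. If the preps now agree, the problem was digest storage or day-to-day digestion. If replicate digests agree but the preps still differ, it is extraction or biology. Scatter within a prep points to digestion or filtering, while scatter in the pooled injections points to the instrument or autosampler stability. Adding mnm5U (m/z 288 to 156) helps, since it can rise as mnm5s2U loses sulfur.

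Check that guanosine is within its linear range too, because saturation could account for some of the 15% in your methylated nucleosides. Technical CVs below about 10% are a reasonable target, and a labeled E. coli tRNA internal standard added before digestion is the fallback if you cannot get there.

If the preps really do differ, compare their A330/A260 ratios for an independent check on s4U. When you regrow, match the harvest OD, aeration and medium batch, as thiolation can vary with growth conditions.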